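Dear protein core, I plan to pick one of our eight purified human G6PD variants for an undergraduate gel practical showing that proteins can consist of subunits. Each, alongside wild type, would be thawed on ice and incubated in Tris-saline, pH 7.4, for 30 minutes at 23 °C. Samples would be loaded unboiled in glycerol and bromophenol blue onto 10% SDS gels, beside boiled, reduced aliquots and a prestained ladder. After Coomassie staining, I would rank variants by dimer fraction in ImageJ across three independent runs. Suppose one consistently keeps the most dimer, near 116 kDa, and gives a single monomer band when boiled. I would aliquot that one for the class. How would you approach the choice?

An unboiled sample still meets SDS once it enters the gel, so the dimer fraction reflects survival in detergent as well as association in the tube. Variants may differ in SDS resistance or retained structural NADP+, and the ranking therefore need not match their dimer fractions in solution. That would matter in a study of dimerization strength. For a practical, however, survival on this gel is exactly the property needed.

The paired lanes differ in reduction as well as heating, so the upper band could contain chains joined by a disulfide formed during storage. The comparison cannot establish what holds the chains together, but the lesson does not require that. G6PD naturally forms dimers and tetramers, and students would still see a larger species separate into its constituent chains.

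Size assignment also deserves thought. The ladder consists of unfolded, dye-modified proteins, whereas a partly folded dimer binds less SDS and has a different shape, making 116 kDa only an apparent mass. Could the band instead be a contaminant or a slowly migrating monomer? An unrelated protein should persist or yield additional bands after boiling, which the single monomer band argues against. An anomalous monomer is harder to exclude formally, but a reproducible band at twice the roughly 58 kDa subunit mass, from a purified enzyme known to dimerize, is most simply read as dimer.

Coomassie might stain the two forms somewhat differently, but that would probably shift the fractions without greatly reordering them, and visible band strength is what the class needs anyway. Freezing is also a limited concern, because the selection already uses thawed material and includes half an hour at room temperature.

The risk of a misleading demonstration appears low. It is very reasonable to go ahead as planned and aliquot the variant that consistently keeps the most dimer.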